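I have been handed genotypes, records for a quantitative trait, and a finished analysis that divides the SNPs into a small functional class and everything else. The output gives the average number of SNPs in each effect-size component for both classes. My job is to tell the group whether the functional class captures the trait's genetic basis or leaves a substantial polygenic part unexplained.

Most people would start by counting the outside effects and calling them missed signal. But BayesRC locates small effects poorly, and the big class is full of correlated substitutes. With a few thousand true causes, all annotated, I might see hundreds of outside effects or thousands. That range comes from simplified cattle simulations, so I can't just subtract a figure. Nor can I write the effects off, since my data may hardly leak.

What I need most is output for which I know the truth. I'll keep our individuals, genotypes and classes, and simulate the trait at its estimated heritability with exclusively functional causes. Then I'll shift the causes outward in stages, refitting replicates at each stage. Independent chains will check convergence, though they won't reveal misplacement.

Which stages give a table like ours, component by component? I'll show the group all that do. If only those with outside causes match, I have evidence of missed signal. If the starting stage matches too, I'll have to say that these counts cannot settle the question either way.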